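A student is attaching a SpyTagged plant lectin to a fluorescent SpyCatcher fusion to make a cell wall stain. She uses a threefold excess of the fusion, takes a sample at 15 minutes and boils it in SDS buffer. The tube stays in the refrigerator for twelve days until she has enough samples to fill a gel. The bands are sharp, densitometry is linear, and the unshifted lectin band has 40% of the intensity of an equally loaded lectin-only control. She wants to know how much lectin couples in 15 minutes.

**1. Can she report 60% coupling at 15 minutes?**

She can report it only as an upper bound. Both unreacted partners remained in the tube, and coupling can apparently continue after boiling, possibly because some SpyCatcher refolds. Sharp bands do not reveal when the conjugate formed, and reboiling cannot break the bond. Roughly twofold inflation seems possible, but the evidence is too thin to supply a correction factor.

**2. How can she get a real estimate?**

She should repeat the reaction with a gel ready. At 15 minutes, she adds SDS buffer, heats at 95 °C for five minutes and runs the gel immediately. The coupled fraction is 1 − U/U0, where U and U0 are the unshifted lectin intensities in the reaction and the equally loaded control.

**3. What would justify storing future samples?**

She should split an incomplete reaction, running one aliquot immediately and the rest after the longest planned storage, including any warming. She should also denature the partners separately, mix them at the usual concentrations and run that mixture fresh and stored. Storage is acceptable only if fresh and stored values agree within replicate variation and the denatured mixture shows negligible conjugate.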